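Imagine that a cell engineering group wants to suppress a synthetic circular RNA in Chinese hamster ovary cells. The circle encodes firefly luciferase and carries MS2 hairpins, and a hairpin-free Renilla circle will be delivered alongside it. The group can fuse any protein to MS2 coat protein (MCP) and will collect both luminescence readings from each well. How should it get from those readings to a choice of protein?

Write firefly light as F = a × d × r and Renilla light as R = b × d. Here a and b are reporter constants, d covers delivery and cell number, and r is the fraction of output the fusion leaves, defined as 1 for Flag-MCP. Division cancels d, so:

r = (F/R) / mean(F/R with Flag-MCP).

Nothing in this expression requires the protein's usual substrate to be present, and filtering candidates by substrate loses strong repressors. In cultured human cells, tethered CNOT7 or DCP1A brings r below 0.1 on a synthetic luciferase circle lacking both cap and tail. Inactive CNOT7 also represses, so it cannot define r = 1. Whether hamster cells respond as strongly needs measuring.

The group should therefore determine r for CNOT7, DCP1A and YTHDF2 fusions, with and without target hairpins. Division also hides any loss shared by both reporters, so a fall in raw hairpin-free light calls for a lower dose and a toxicity check. The protein to choose has the smallest r with hairpins while sparing hairpin-free output.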